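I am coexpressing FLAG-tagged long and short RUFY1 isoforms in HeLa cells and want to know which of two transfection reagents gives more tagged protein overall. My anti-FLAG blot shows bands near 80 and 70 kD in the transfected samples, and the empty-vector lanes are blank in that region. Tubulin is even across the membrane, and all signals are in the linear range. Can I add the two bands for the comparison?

Yes, add them. The lower band is a concern when HeLa lysate is probed with Santa Cruz sc-398740, whose 70 kD signal survives RUFY1 knockdown. In that case, only the 80 kD band is counted, and it is reported as the long isoform. You detected FLAG, and your blank empty-vector lanes show that both bands come from your constructs.

Subtract local background from each band, sum the pair and divide by tubulin. Then divide by the mean for your reference reagent on that membrane, and report total tagged RUFY1.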